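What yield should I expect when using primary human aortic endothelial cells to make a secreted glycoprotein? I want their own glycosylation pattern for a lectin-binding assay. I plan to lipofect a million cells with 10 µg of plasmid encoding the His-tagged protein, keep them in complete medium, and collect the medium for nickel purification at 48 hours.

Probably very little. You are loading cells with foreign material just before relying on their normal output. Cells respond actively to such treatment, so a heavier dose needn't bring a better result. People who stall ribosomes with drugs to preserve their binding partners meet this too: harsh treatment can lose the association, probably by provoking the cell to halt translation initiation.

For you the likely trigger is cytosolic DNA, which activates cGAS–STING and the kinases TBK1 and IKKε. The resulting interferon response probably suppresses the transgene, and you could abandon a good construct as poorly secreted. Extra DNA helps only inconsistently.

So address sensing as well as delivery. Reduce the plasmid to 2.5 µg for your million cells. Put in MRT67307, which inhibits both kinases, at 5 µM just before the complexes. At 4 hours, rinse and refeed with complete medium containing another 5 µM. This raises transgene protein about four- to fivefold, though you should confirm the gain for a secreted product. Wash at 24 hours, and collect the inhibitor-free medium a day later.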